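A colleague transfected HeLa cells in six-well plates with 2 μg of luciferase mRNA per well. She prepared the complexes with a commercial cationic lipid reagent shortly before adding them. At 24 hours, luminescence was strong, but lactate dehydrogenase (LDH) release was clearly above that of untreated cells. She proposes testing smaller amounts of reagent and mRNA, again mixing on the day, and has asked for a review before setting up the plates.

Her proposal is sound, and she should keep making the complexes fresh. Storage time deserves a test when mRNA is carried by an amphipathic peptide such as WRAP5 at a dose that damages membranes. Those particles can become gentler after about a month at 4 °C, possibly because less peptide remains free. Her carrier is a lipid reagent, so that reasoning does not apply, and holding her complexes for weeks could simply cost activity.

She should vary the mRNA dose and the amount of reagent on the same plate, following the manufacturer's incubation time for every mixture. A well receiving reagent alone will help show how much damage the carrier causes. She also needs untreated and fully lysed wells in the same medium, so that she can calculate percent toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). After reading LDH and luminescence at 24 hours, she should choose the least damaging condition that gives enough signal and confirm it in an independent transfection.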